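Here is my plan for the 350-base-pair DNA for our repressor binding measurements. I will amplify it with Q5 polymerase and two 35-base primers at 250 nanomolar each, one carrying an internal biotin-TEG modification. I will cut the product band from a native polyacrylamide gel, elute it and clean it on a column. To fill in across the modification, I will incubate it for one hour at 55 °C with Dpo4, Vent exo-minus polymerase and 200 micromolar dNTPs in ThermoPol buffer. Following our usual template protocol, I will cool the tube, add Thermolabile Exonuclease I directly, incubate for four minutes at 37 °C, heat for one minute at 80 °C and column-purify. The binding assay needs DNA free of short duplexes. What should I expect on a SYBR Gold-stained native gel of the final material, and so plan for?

Short duplexes need a source, and the obvious one is leftover primer. Dpo4 and Vent exo-minus lack proofreading and can extend weakly paired 3′ ends, so an hour with dNTPs could turn two 35-base primers into double-stranded dimers. Both enzymes are also still present during your exonuclease step. Exonuclease I digests only single-stranded DNA, so any dimers would survive it, and a column might retain them. With crude PCR product, that would be a real concern.

Your order of steps largely removes it. You cut out the 350-base-pair band before adding either polymerase, and free primers and any dimers made by Q5 run far ahead of that band on polyacrylamide. Could primer travel with the product instead? Where Q5 stops at the biotin-TEG, it leaves a single-stranded 5′ overhang, but that has the sequence of the modified primer, so spare copies cannot pair with it. The other primer would need a chance complementarity. Very little should therefore reach the fill-in reaction, and making dimers requires two such scarce molecules to meet.

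The product itself is an unlikely source of small pieces. Exonuclease I works from single-stranded 3′ ends, so it should leave both the finished duplex and any unfilled 5′ overhang alone. One minute at 80 °C in magnesium-containing buffer should not separate the strands of a typical 350-base-pair fragment. An unusually AT-rich sequence might partly melt, but persistent single strands would show as an extra band of long DNA. Incomplete fill-in could likewise give a close doublet, although a native gel may not resolve it. Neither produces short duplexes.

SYBR Gold detects both single- and double-stranded DNA sensitively, so an appreciable amount of small material would be visible, provided you stop the gel before that region runs off. I expect one dominant band near 350 base pairs and no distinct primer or dimer band, and I am fairly confident of it. Follow the protocol as written and plan to use the column eluate for binding, without a second gel purification.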